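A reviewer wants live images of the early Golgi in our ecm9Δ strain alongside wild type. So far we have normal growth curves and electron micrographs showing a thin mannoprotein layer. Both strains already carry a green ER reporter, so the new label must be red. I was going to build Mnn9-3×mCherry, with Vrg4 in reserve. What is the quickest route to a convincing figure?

Build Yol107w-3×mCherry first, and drop both of your candidates. Mnn9 helps make the mannoprotein layer that is already thin, and Vrg4 provides its GDP-mannose, so they share a risk. Tagging Mnn9 or its partner Anp1 can leave you without an ecm9Δ strain, whatever the growth curves show. Both are also reduced in this mutant's Golgi, so even a successful fusion could give a false picture of lost cisternae.

Yol107w is a Golgi membrane protein that both backgrounds tolerate with C-terminal 3×EGFP. The red version's tolerability, brightness and cis specificity still need checking, as follows.

1. Transform mutant and wild type on the same day, with separate SEC7-3×mCherry controls. If only Yol107w fails, and only in the mutant, switch markers instead of pursuing rare survivors.
2. In wild-type cells lacking the ER reporter, test overlap with green Anp1.
3. In reporter-free versions of both strains, compare the fusion with green Sec7, which marks late cisternae.
4. Quantify total and punctate red signal before scoring morphology.
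5. Include a panel with ECM9 restored to show whether any change reverses.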